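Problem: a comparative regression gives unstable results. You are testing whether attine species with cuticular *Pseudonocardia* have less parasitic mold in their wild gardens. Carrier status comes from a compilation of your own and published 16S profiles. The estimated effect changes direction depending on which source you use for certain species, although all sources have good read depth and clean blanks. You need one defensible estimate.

Likely cause: Conflicting profiles arise when sources sample different living conditions or tissues. Ants kept indoors can become colonized by *Pseudonocardia* and other Actinobacteria that free-living colonies lack. Intact field workers can test positive through closely related gut populations. Either route puts noncarriers in your carrier group, however clean the sequencing.

Fix: Rebuild the predictor.

1. Label every record by captivity time, tissue, method and colony replication.
2. Let only field-preserved cuticles determine status. Consistent positives mean carrier, and adequately replicated negatives mean noncarrier. List opposing captive positives as probable laboratory acquisitions.
3. Treat species having only captive or whole-ant records as missing data. Do not rescue them by citing strain persistence in *Acromyrmex*, which may not hold elsewhere.
4. Fill important gaps by sequencing plates and guts separately from freshly collected callows and foragers of several nests.
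5. Refit with sporadic carriers in each group in turn, using both rarefied and unrarefied counts.

If disagreement remains, check localities and body sites, since a negative applies only to those sampled.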